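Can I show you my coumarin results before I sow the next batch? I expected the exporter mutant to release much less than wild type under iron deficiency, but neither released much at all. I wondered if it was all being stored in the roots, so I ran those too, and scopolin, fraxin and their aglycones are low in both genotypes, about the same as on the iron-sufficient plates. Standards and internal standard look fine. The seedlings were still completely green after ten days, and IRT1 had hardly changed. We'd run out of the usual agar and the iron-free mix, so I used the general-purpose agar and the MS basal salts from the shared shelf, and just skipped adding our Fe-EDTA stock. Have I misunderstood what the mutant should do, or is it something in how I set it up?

It's almost certainly the setup. Standard MS basal salts already contain iron, about 100 µM Fe-EDTA at full strength, so skipping your stock still left plenty. Green seedlings, unchanged IRT1 and low root coumarins all say the plants never became deficient, so the mutant hasn't been tested yet. Check the bottle's formulation for ferrous sulfate or Fe-EDTA to confirm. General-purpose agar can also carry enough iron to blunt the response, so replace both.

For the next batch, I'd do the following:

- Use iron-free MS, bought or made from individual salts, with your usual agar. If you're stuck with the general-purpose agar, wash it with about 10 mM EDTA, then thoroughly with ultrapure water.
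- Split one batch of medium and add 50 µM Fe-EDTA to the control half. Buffer with MES at your usual pH, since pH affects which coumarins are released.
- Grow seedlings with iron for five to seven days, then rinse the roots and transfer them, so both genotypes start out healthy.
- Check the wild type before harvesting. IRT1 should be strongly induced by about day three, with young leaves yellowing within a week. Under a 365 nm lamp, blue fluorescence around the roots is a handy sign of secretion, though it mostly reports scopoletin.

If they still stay green, add 100 to 300 µM ferrozine to bind residual iron. Alternatively, use medium buffered at pH 7 to 7.5 with ferric chloride as its only iron source, which keeps iron poorly available and favours fraxetin release.

Your expectation is reasonable: once deficient, the mutant should release less than wild type and may retain more in its roots. If it's pdr9/abcg37, look particularly at fraxetin and sideretin, as scopoletin release is less dependent on that exporter. If mutant seed is scarce, try one plate of wild type on the new medium first.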